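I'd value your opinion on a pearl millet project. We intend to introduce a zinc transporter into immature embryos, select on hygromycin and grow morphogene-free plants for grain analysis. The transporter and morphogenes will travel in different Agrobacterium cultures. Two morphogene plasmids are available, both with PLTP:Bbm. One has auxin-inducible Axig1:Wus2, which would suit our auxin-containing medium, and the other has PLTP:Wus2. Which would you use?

Your scheme depends on bystanders responding to a gene they don't have. In such schemes, switching the gene on is only part of the task, because its product must also be plentiful enough to spill over into other cells.

The bystanders here are the transporter-only cells, waiting for WUS. Auxin will induce Axig1, but it remains a weak promoter. In sorghum it supports single-vector transformation, yet can give nothing when delivered separately, most likely through underproduction of WUS. For millet that is only a suspicion, but if it holds, you could write off a perfectly transformable variety.

I'd take the second plasmid, because Wus2 that must stimulate neighbouring cells calls for strong expression, which PLTP provides in sorghum. Begin with nine parts transporter culture to one part morphogene culture, each at OD550 0.7. Don't assume that sorghum yields will carry over. Run a pilot with a small Axig1 arm and a transporter-only control under the same selection, and genotype the shoots. Scale up with PLTP:Wus2 once you have confirmed that it gives transporter-positive plants lacking both morphogenes.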